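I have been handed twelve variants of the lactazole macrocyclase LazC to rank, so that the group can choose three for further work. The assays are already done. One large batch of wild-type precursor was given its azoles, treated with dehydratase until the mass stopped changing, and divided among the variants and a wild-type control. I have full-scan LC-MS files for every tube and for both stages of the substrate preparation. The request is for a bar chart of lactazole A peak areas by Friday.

I should establish what substrate these variants received before ranking any of them on lactazole A. The batch was dehydrated to completion without LazC, so I expect all five free serines to have reacted. Putting the azoles in first would not have saved the normally spared one. Even a perfectly good variant would then make mainly Dha4-lactazole, 18 Da below native, and my chart would rest on a minor product.

First I will deconvolute the two substrate files. Azoles cost 20.026 Da apiece and dehydrations 18.011 Da. If the second stage removed about 90 Da rather than 72 Da, the batch is overdehydrated. Taking that linear mass and subtracting the leader amide and 18.011 Da gives me the neutral macrocycle to look for.

Next I will pull 0.1 m/z traces from every assay at 692.20, 701.20 and 710.21, the light, native and heavy 2+ ions. I expect the first to dominate. The heavy one would lead if dehydratase and LazC had gone in together after the azoles, presumably because the ring would close before a slow native site reacted.

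I also need the leader amide trace, since all three cyclizations release it, and a window of ±100 m/z around the 4+ precursor to see what stalled. Then I will request MS/MS to place the extra dehydration, and check any native peak against an authentic standard for retention and fragmentation.

Friday's chart will show each macrocycle separately and say which substrate was tested. If the group wants the best producers of native lactazole, I will rerun the panel with everything present from the outset: 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, synthetase, glutamate and Mg-ATP, overnight at 25 °C. The competition model rests on semiquantitative endpoints, but it implies that a sluggish variant could still overdehydrate, so I will keep all three traces.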